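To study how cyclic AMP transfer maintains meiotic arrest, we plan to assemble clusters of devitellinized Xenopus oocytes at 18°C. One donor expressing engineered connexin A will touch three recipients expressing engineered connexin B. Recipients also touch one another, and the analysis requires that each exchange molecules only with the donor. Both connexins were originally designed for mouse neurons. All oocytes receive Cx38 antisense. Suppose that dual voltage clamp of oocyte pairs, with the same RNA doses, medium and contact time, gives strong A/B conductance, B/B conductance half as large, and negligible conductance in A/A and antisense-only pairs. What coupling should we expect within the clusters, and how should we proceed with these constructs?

Each cluster contains two kinds of contact. Donor-to-recipient contacts pair A with B, while recipient-to-recipient contacts pair B with B. The analysis requires the first kind to couple and the second to remain closed.

The paired recordings show strong A/B coupling, but also B/B coupling at half that level. Endogenous Cx38 is an unlikely explanation, because all oocytes receive antisense and the antisense-only pairs are negligible. Any selectivity intended in mouse neurons cannot override measurements in the cells actually being used. Since RNA doses, medium and contact time match, the recipients should be expected to couple to one another as well as to the donor. With each recipient touching two others, its total lateral conductance could be comparable to its conductance to the donor.

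Identical recipients would have little net flux between them, but real oocytes differ in expression and cyclic AMP turnover, especially once one begins to mature. Nor can B/B channels be assumed to pass current while excluding cyclic AMP. The proposed arrangement therefore cannot be relied on to meet the requirement.

The same measurements offer a remedy. A/A pairs do not couple, although A is clearly functional when facing B. Placing A in the recipients and B in the donor preserves an A/B junction at every donor contact and makes every lateral contact A/A. With only one donor per cluster, B has no other B-expressing cell to dock with. The swap reverses the orientation of the heterotypic junction, and electrical conductance alone does not establish cyclic AMP permeability, so transfer in that direction is worth confirming in a pair.

The original layout carries a high risk of exchange between recipients. The clusters should instead be built with one B-expressing donor and three A-expressing recipients, once cyclic AMP transfer from B to A is confirmed.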